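When does weak binding mean that little is there? I've been reading about nanoparticles carrying a few ligands amid a dense polymer coat. Unless the ligands protrude, even a large excess of their binding protein can leave most particles empty, probably because neighbouring chains get in the way.

Then there is ApoE, a lipid carrier that one antibody detects poorly on blots when it bears sialic acid sugars. The sugars may cover the antibody's site, and trimming them off raises the signal without adding protein. In both cases, poor recognition looks like short supply.

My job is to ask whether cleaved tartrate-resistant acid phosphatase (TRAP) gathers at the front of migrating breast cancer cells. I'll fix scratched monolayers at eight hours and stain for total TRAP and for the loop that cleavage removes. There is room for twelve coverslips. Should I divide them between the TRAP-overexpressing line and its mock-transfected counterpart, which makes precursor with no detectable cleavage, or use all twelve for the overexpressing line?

I would be treating an unbound antibody as proof that its target had been cut away, when a target can also be screened by its surroundings. The loop corresponds to the ligand or the ApoE site, and a closed fold or partner to the polymer or sugars. Precursor carried forward with its loop hidden would look like delivery of cleaved enzyme. Unlike the ApoE workers, I have no established digestion to restore detection.

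So I'll divide the coverslips. Loop-negative TRAP vesicles occur even without detectable cleavage, probably through masking, and extra overexpressing cells couldn't expose that. Each line gets duplicate coverslips from three independent cultures, identical staining and imaging, and a reducing blot to verify its forms. If only the overexpressers show the mismatch, I'll seek confirmation from isolated vesicles. If the mock cells show it too, I'll describe where TRAP gathers and leave its form undecided.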